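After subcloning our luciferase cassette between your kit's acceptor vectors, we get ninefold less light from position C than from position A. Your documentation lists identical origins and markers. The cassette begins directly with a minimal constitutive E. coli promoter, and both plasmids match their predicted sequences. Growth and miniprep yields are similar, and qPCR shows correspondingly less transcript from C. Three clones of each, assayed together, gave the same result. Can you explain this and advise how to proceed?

The likeliest cause is the DNA immediately upstream of your promoter. A minimal promoter ends at about its -35 box, but RNA polymerase also contacts the next 20 to 25 bases upstream. In your cassette those come from the cloning junction and vector, and changing just the four-base scar can shift promoter strength tenfold, even with perfect sequences. Your lower transcript level fits this, while the similar yields and consistent clones argue against copy number or a bad isolate.

The other reasonable possibility is transcription from the backbone, either reading into the cassette and inflating A, or running against it and suppressing C. Align the two plasmids for about 100 bases on each side of the cassette, and check its orientation. If they differ only at the junctions, the promoter's immediate context is almost certainly responsible.

I would keep A's junction by copying the 40 or so bases that precede the promoter in A, minus any assembly sites, into the cassette so that they travel with it. A tailed primer or annealed oligos will do. Otherwise, screen for a spacer, since even one designed to be neutral can change expression unpredictably. In C, insert 36 random bases between scar and promoter by inverse PCR with two 5'-phosphorylated primers, each carrying 18 degenerate bases, then DpnI digest and blunt ligate. Assay about two 96-well plates of clones, retest and sequence those matching A, and treat the chosen spacer and promoter as one part.

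Build either version in both positions and assay three clones of each beside the originals, at the same growth phase and normalised to OD. If both match the original A, you have the fix. Make promoterless versions in the same round, since substantial light from those reveals readthrough. If you see that, or the gap persists, put a strong terminator ahead of the added sequence and a different, bidirectional one after luciferase.

If you need results immediately, keep all constructs being compared in position A. A stronger promoter in C can also recover signal, but you would need to measure it in that position, because promoters respond differently to the same scar.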